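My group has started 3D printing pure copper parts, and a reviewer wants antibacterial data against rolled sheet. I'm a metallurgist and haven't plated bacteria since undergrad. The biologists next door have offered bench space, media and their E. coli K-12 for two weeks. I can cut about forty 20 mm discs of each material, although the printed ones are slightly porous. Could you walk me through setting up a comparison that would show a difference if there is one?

Run a time course, since both materials will probably kill everything in a long exposure. Grind both to the same finish, sonicate in ethanol and dry thoroughly, with stainless steel as your control.

Dilute washed overnight cells to 10^7 cfu/mL in 1/500 nutrient broth. Always grow them the same way, since broth-grown cells can outlast plate-grown ones. Put 20 µL on each disc under a 15 mm coverslip, keeping them humid at room temperature. At 0, 10, 20, 40 and 80 minutes, vortex discs in 10 mL Dey-Engley neutralizing broth, plate tenfold dilutions and incubate overnight at 37°C.

Spend ten discs per material piloting the timings, then run duplicates on three days and compare log kill rates. For more countable survivors, try 10^8 cfu/mL. Log kill often barely changes with density, but this varies, so pilot both.

Check time-zero recovery, because cells trapped in pores look like kill. If your parts are used as printed, test that finish instead.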